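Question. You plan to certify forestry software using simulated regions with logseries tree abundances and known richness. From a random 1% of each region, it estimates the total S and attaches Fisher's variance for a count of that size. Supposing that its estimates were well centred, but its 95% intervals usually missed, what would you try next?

Model answer. The error is evaluated for the whole, although the information comes from a part. This discards the uncertainty of extrapolation, leaving intervals too narrow even under a correct model.

Fisher's variance levels off at α ln 2, where α is the diversity parameter, whatever fraction was sampled. At 1%, actual errors are about three to five times larger. Replacing the richness estimator would therefore discard the component that works.

I would recompute the variance from observed species s, stems n, sampled area a and regional area A. Taking U = S − s, ω = aα/n, x = a/(a + ω) and X = A/(A + ω),

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

I would then rerun the simulations, and certify the software for logseries data only if S ± 1.96√Var(S) covered the truth about 95% of the time.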